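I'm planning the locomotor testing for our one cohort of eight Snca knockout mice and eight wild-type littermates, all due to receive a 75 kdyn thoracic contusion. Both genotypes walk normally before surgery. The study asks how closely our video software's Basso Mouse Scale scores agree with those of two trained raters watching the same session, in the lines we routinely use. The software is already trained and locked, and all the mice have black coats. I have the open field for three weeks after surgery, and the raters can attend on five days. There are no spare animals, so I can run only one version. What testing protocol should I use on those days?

Your outcome is agreement between software and raters, so the sessions need to supply a useful spread of scores under the conditions in which you normally test. Sixteen mice on five days give you 80 paired observations, although repeated scores from one mouse are not independent.

After a 75 kdyn contusion, I would expect almost no hindlimb movement on the first day, the quickest recovery over the next two weeks, and then a levelling off. Testing very early would mostly produce easy agreement on zeros, while clustering sessions late would repeat much the same scores. The informative stretch is where ankle movement gives way to paw placement and stepping. Few mice are likely to reach the top of the scale, so your conclusion will cover only the range they show.

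Session length seems to need no change. In one minute, raters could miss occasional steps or see too few passes to judge coordination. Over ten, injured mice may tire or stop exploring. The usual four minutes sits sensibly between these, and is the procedure you want the software to reproduce.

The knockout might differ in activity or recovery, but both genotypes start out walking normally, and software and raters see the same performance, so a difference would mainly broaden your range. Coat colour is uniform, and the locked software cannot become tuned to this cohort. Neither gives a reason to alter the arena or lighting.

I would run the standard four-minute open-field test, one mouse at a time, on days 3, 7, 10, 14 and 21, using your normal camera arrangement and a consistent time of day, with the software scoring exactly the period the raters watch. Have each rater record both hindlimbs independently before conferring, blind to genotype and software output. Express bladders a consistent interval beforehand, since a full bladder can disturb hindlimb movement. I am confident in the standard session, and moderately confident that these days will catch the main transitions, because the pace of recovery varies.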